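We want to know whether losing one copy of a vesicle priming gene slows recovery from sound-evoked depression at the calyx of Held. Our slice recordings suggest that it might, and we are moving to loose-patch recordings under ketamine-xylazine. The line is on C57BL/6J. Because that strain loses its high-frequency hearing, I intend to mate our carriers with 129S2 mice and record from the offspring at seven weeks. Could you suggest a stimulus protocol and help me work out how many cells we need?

Drop the outcross, because that decision matters more than any stimulus setting. Principal neurons in those hybrids fire at least twice as fast in silence, and sound depresses their synapses very little. They are probably tonically depressed already, so you would have hardly any recovery to fit.

A depletion model shows why:

evoked strength / baseline strength ≈ (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate).

Here f is the fraction depleted by a spike and τ is the recovery time constant. As spontaneous firing rises, the ratio approaches one in either genotype.

1. Keep the littermates on C57BL/6J and record at 30–60 days. High-frequency thresholds can still be normal then, which you should confirm with auditory brainstem responses.
2. Count spikes in silence for every neuron. Only a third to a half will fire below 20 Hz, so if you need 12 such cells per genotype, budget for 24–36.
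3. Play 400 ms of broadband noise at 80 dB SPL, which should sustain about 150 Hz. Follow it with a second burst after gaps of 40–1280 ms, in 4 s sweeps.
4. Measure the extracellular EPSP by its steepest rise, since the spike obscures its peak. Divide the average over the first burst's last 50 ms by the pre-sound average.
5. Fit an exponential to strength at the second burst's onset against gap length.
6. Plot depression against spontaneous rate, and compare carriers with controls separately on each side of 20 Hz. Pooling could shrink a real difference considerably.
7. Check that both genotypes have similar spontaneous and evoked rates, since busier cells alone can make carriers seem resistant to depression.

The strain advice comes from few mice and a single cross, so test it on your first controls. Quiet cells should settle near 60% of baseline and recover with a time constant of around 200 ms.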